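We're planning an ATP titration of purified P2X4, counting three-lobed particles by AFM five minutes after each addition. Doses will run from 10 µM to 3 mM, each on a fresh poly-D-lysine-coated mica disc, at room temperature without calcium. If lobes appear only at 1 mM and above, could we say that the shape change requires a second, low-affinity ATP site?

Your dose curve would describe the receptor together with whatever immobilises it. A tightly held protein may need more stimulus to move, and a surface that attracts the ligand may reduce what reaches it. Both can masquerade as weak binding.

Polylysine probably does one or both here, though neither is proven. Your threshold would come out high, and you could end up proposing a site that doesn't exist.

Needing millimolar ATP and minutes is characteristic of P2X4 on this coating, whereas 200 µM caged ATP works in seconds under light adsorption. Do the titration on uncoated mica, treated with 1 M KCl for 30 minutes and rinsed. Start at that caged concentration and work downwards, calibrating how much ATP each flash releases. Accept some particle movement, and compare doses using averages of about ten particles at equal times after uncaging.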